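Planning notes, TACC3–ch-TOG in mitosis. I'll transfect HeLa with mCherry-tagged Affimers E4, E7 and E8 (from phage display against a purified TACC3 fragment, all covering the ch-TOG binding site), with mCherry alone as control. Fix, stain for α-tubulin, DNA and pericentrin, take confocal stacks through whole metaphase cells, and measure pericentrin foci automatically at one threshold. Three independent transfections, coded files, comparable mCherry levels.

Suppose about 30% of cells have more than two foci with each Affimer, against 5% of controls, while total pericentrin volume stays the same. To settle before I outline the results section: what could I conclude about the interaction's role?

Start with where the Affimers go once expressed. Each could bind something besides TACC3, but three different binders would have to hit unintended targets that give the same phenotype at the same frequency. That is unlikely, and comparable mCherry levels argue against simple expression burden. A non-binding Affimer would cover the shared scaffold, though their common site on TACC3 is much the simplest explanation.

Next, follow the pericentrin. Extra foci could be additional centrosomes or pieces of the original two. Additional centrosomes should generally bring more total material, whereas you have the same volume divided among more objects. Whole-cell stacks keep foci from being missed outside the focal plane. A fixed threshold could lose faint fragments, but that would undercount the effect, and threshold flicker is unlikely to turn 5% into 30% in coded samples. Centrin staining would show whether the extra foci lack centrioles.

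Finally, consider which cells reach the count. If the Affimers prolong metaphase, the pericentriolar material spends longer under spindle forces, which could contribute to its breaking up. That affects how directly the interaction acts, while leaving the requirement for it intact.

You can reasonably conclude that the TACC3–ch-TOG interaction helps maintain pericentriolar material integrity in mitosis, since three Affimers covering the binding site each raise the frequency of extra foci about sixfold without adding pericentrin volume. I'd write this up as fragmentation, alongside your evidence that the Affimers displace ch-TOG, and leave open whether the interaction acts at the centrosome itself or through spindle behaviour.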